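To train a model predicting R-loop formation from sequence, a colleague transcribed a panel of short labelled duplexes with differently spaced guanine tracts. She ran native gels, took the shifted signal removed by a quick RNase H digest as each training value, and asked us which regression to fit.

Fix the training values first. Short-loop quadruplexes on the displaced strand can help R-loops survive mild digestion, so her model could learn resistance as poor formation. Each value should be both R-loop bands divided by total lane DNA, without digestion. She should verify that replacing GTP with ITP removes both bands, that 7-deaza-GTP removes just the slower, and that quadruplex-only DNA runs below them. Because the effect differs between labs, she should also check representative templates with timed digests at 25 and 37 °C.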